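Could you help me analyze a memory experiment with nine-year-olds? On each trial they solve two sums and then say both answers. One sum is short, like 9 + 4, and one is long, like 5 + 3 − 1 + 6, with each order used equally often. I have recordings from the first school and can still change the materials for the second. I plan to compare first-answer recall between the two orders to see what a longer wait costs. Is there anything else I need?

That comparison could suggest that waiting is harmless, or even helpful, when children really are forgetting. Your long-wait answers all come from short sums, and your short-wait answers all come from long sums. Children are worse at recalling an answer reached in several steps, even though its wait only starts at the final step. Balancing orders does not cancel this, and your existing first-answer data cannot separate the two effects.

At the second school, add short-short and long-long trials, and counterbalance all four types across sessions. Count recall as correct when it repeats what the child originally said.

For first answers, compare short-short with short-long, and long-short with long-long. These contrasts measure forgetting. Then compare short-short with long-short, and short-long with long-long, to measure the own-sum cost.

To combine them, fit logit(probability of recalling the first answer) = child intercept + session + b × first sum long + d × second sum long. Check each session before pooling, and report both coefficients. Avoid calling d decay, since a longer second sum also adds interference.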